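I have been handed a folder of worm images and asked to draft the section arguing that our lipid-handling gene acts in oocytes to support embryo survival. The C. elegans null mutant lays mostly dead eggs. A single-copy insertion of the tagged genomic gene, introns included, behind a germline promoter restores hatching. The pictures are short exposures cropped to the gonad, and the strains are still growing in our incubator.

A quick draft would treat rescue from a germline promoter as proof of action in the germline. But I see that we kept the native introns, which might drive intestinal expression through GATA-factor sites. The gut supplies yolk to oocytes, so protein made there could plausibly be doing the rescuing.

I will scan both intron strands, remembering that short motifs often occur by chance. I don't know how often such constructs misbehave, so I mainly need new pictures of whole worms at longer exposures, with age-matched untagged controls imaged identically. I will subtract the controls' mean gut intensity and compare what remains with their spread. If an excess is specific to our tag's channel and recurs in an independent insertion, I cannot call it autofluorescence.

In that case I will request a cDNA version with synthetic introns at the same locus, verify that the gut signal is gone, and retest hatching. Only if rescue persists will I argue for germline action. Nor would gut signal from this transgene show that the endogenous gene is expressed there.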